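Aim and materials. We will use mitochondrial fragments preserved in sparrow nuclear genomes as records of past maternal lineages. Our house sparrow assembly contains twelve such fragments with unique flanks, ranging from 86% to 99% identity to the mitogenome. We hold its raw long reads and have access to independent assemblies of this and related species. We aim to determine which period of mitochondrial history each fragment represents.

Eligibility for dating. Each fragment's internal sequence must be corroborated. Assembly is suspected of sometimes substituting mitochondrial bases into correctly located insertions, which could make an ancient lineage appear modern and cut its age about fivefold.

We will identify orthologues by their flanks, align them to a single mitogenome concatenated twice, and tabulate identity by locus and assembly. Shared presence alone will not qualify a locus. Any copy several points above its orthologues, or lacking a comparison, will be rebuilt from raw reads anchored in nuclear flanks. Unresolved loci will be listed as unverified and possibly much older than they appear.

Estimation. We will retain alignments longer than 150 bp outside the control region. Fragments under about 10 million years and above 80% identity will be dated as (1 − f) × T, where T is the reconstructed mitochondrial ancestor's age and f is the share of ancestor-to-modern changes the fragment carries. Older fragments will use Kimura distance divided by summed mitochondrial and nuclear rates appropriate to birds.

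Reporting. Ages will be given as ranges, checked against species distribution and mitochondrial tree placement.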